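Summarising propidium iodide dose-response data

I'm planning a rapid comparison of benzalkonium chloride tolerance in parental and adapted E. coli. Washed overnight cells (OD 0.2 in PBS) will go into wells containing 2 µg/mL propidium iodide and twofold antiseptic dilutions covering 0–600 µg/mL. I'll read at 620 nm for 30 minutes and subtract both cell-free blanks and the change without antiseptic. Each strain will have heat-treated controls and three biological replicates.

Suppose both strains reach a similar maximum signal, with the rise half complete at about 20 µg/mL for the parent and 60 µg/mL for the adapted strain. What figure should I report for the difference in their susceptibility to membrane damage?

The midpoints are comparable provided that they reflect membrane damage and are not set by the dye or the antiseptic supply. An OD of 0.2 represents roughly 10^8 cells/mL, containing around 1 µg/mL DNA and several times more RNA. Propidium iodide at 3 µM is comparable to the available binding sites, so the upper signal may be somewhat compressed. At matched cell density, however, this should affect both strains similarly.

Benzalkonium could displace or quench bound dye. The midpoints correspond to roughly 60 and 170 µM, whereas the top dose is about 1.7 mM, where micelles and nucleic acid condensation are more plausible. To manufacture the shift, interference would have to suppress the adapted strain's signal strongly near 20 µg/mL while sparing the parent's. Both use the same dye chemistry and reach similar maxima, and quenching strong enough to matter should bend the curves downward at higher doses. This is therefore an unlikely explanation.

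Cells also absorb antiseptic. They supply roughly 10 µM phospholipid against 60 µM benzalkonium at the lower midpoint, so depletion may raise the apparent concentrations somewhat but is unlikely to create a threefold difference between equal inocula.

The figure to report is about threefold: the adapted strain needs three times as much benzalkonium chloride for half-maximal permeabilisation, with an EC50 of 60 versus 20 µg/mL after 30 minutes in PBS at OD 0.2. Give the ratio's confidence interval from the replicate fits, and describe it as tolerance to membrane damage, since MIC or survival may shift by a different amount.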